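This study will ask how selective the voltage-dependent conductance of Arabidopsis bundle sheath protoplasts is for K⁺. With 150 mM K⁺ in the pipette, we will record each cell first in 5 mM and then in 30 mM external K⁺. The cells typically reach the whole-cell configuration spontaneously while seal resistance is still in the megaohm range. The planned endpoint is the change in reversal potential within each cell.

Paired measurements require cells that last through both baths, so the holding command will be 0 mV, set before contact. Waiting near K⁺ equilibrium seems natural, but in protoplasts lacking a prior gigaseal it often causes progressively larger inward current and loss of the cell.

Acquisition will begin once holding current has decreased to a steady level, usually within ten minutes, and small steps confirm adequate resistance and access. Cells will remain at 0 mV during solution exchange and for 20–30 seconds between sweeps. This choice rests on one laboratory's work with protamine-coated pipettes, so we will check stability in pilot cells.

Ordinary leak subtraction will be disabled because the channels are largely open at the hold. We will apply one-second commands from +120 to −160 mV, 20 mV apart, each ending in a 30 ms ramp from +70 to −70 mV. The intersection of the ramp currents, corrected for each bath's junction potential, will give the reversal potential. A positive shift well below the Nernst prediction will suggest that other ions contribute.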